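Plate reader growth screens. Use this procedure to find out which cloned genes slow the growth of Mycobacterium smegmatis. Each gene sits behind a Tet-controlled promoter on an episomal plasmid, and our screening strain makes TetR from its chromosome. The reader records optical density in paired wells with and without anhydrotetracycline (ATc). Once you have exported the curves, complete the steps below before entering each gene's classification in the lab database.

1. Electroporate equal amounts of every construct and empty vector into cells lacking TetR. ATc may leave some repression, even at high doses, so normal curves can conceal inhibitors.
2. Transform the screening strain too, without ATc. Normal yields there exclude bad DNA.
3. Divide each construct's colonies per microgram by empty vector's in the same host. Start with a cutoff near 0.01, because harmless constructs can drop tenfold.
4. Repeat independently. Enter "inhibitory" if either transformation or induced growth reproducibly fails, since a negative requires passing both tests.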